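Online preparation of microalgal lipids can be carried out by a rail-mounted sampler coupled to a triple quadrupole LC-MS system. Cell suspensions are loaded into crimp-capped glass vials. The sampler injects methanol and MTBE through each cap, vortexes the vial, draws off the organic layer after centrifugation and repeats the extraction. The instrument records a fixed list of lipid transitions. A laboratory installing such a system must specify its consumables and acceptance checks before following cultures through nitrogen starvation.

The closure should be selected on the assumption that solvent will touch every layer once it has been punctured. Laminated PTFE/silicone fails this test. Its thin face splits under repeated needle entry, allowing agitated MTBE to dissolve polysiloxanes out of the backing. Targeted transitions will not normally display these compounds, yet they can still weaken the response of coeluting lipids.

The appropriate specification is a single-layer PTFE disc together with a point style 5 needle, which has a conical tip and a side opening. The disc typically leaves around a hundredth of the polysiloxane signal or less. The needle matters because blunt tips sometimes core PTFE, and conical tips with a bottom opening can still clog.

Such discs remain usable without resealing if vials wait briefly at about 4°C, with labeled standards already added. Their suitability for storage is not established.

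Supporting data are limited, so acceptance should include full-scan spectra of blanks subjected to the complete cycle, examined for a 74.019 Da repeat. Operators should also inspect for debris and leaks and weigh pierced vials across the longest wait.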